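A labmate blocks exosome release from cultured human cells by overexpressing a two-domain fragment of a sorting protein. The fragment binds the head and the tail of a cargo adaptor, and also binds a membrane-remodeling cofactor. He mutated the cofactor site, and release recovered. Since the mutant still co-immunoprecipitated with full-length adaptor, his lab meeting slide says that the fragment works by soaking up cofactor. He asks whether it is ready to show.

An adaptor band appears whenever enough binding survives the washes, and one contact out of two can be enough. His mutant could therefore have lost the contact needed for inhibition and still produce this blot. He should pull down headless, tailless and full-length adaptor with the exact wild-type and mutant fragments used in the release assay. If only wild type recovers one of the deletions, the mutation has also broken an adaptor contact, and either loss or both could explain the recovery. The slide should credit the cofactor only if each contact survives separately.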